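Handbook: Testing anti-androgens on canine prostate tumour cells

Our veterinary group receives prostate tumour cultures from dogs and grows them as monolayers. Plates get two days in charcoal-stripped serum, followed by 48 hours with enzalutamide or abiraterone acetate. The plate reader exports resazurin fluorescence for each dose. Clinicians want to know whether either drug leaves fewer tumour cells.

The customary calculation treats fluorescence relative to vehicle as relative cell number, which fails if treatment changes dye reduction per cell. In androgen-deprived human prostate cancer monolayers, these drugs can brighten wells dose-dependently although DNA and ATP are flat or slightly down. That evidence is from one laboratory, so check whether dog cells behave likewise.

1. Titrate seeding density and dye incubation, starting with 3% reagent for two hours, because saturation hides differences.
2. Run vehicle in complete and stripped serum. Compare drugs with the latter, because stripping itself can lower the readouts.
3. Include drug and dye without cells to detect chemical interference. A clean result leaves cellular effects untested.
4. Assay DNA and ATP in matched wells at every dose, since neither depends on resazurin reduction.
5. Subtract blanks, scale to vehicle, and compute R = relative fluorescence / relative DNA. Values repeatedly above one mean the dye overcounts cells.
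6. Base the clinicians' report on DNA or counts, so that an inhibitor is not mistaken for a stimulant.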